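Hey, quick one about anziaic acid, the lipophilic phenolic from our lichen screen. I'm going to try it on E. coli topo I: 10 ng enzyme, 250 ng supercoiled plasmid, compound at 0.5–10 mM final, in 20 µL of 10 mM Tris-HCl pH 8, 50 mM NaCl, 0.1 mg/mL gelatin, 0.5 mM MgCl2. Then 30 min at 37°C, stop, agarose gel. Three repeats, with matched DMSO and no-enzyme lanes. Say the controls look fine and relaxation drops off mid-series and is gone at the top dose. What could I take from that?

Let's put the amounts side by side. We have roughly 5 nM enzyme, 0.5 mM magnesium, 10 mM Tris and up to 10 mM of a compound that carries a carboxylic acid as well as its phenols.

First we check the buffer. At pH 8, only about 4–5 mM of our Tris is the base form that can accept protons. If we add the free acid, a few millimolar uses up most of that, and 10 mM overwhelms it, plausibly taking us to pH 5 or below, depending on how much dissolves. That alone could weaken relaxation mid-series and abolish it at the top. Matched DMSO adds no acid, and the no-enzyme lanes have no activity to lose, so both could look fine.

Next comes magnesium, which this enzyme needs for relaxation. The compound's salicylate-like group can bind it, and we have up to a twentyfold excess. Even weak binding could contribute, though I'd rank it below the pH shift.

Then we have solubility. Our top dose is roughly 4 mg/mL of a greasy molecule, with no detergent and only 0.1 mg/mL gelatin as a carrier. Aggregates or precipitate are likely and could easily capture 10 ng of enzyme. Fixing the pH would leave that problem in place.

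So we could take very little about specific topo I inhibition from this gel, because acidification by itself predicts the pattern. We should measure pH in a scaled-up mock mixture, then rerun at roughly 0.5–200 µM, with about 50 mM buffer once we've checked that the enzyme tolerates it. Any neutralising of the stock should be gentle, since strong alkali hydrolyses the depside ester. If inhibition persists at verified pH and survives 0.01% Triton X-100 and extra magnesium, we have a credible inhibitor.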